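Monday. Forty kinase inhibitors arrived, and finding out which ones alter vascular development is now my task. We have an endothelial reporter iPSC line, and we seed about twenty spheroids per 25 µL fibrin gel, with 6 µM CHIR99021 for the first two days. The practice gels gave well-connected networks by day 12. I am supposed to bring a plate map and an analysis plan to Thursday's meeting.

What should I feed them once the CHIR comes off? A modest VEGF dose sounds sensitive, but that assumes network quantity tracks dose. These spheroids can make about as much network with nothing added. What VEGF and FGF2 change is the route, with more sprouts heading outward instead of vessels assembling inside. An inhibitor could be devastating in one setting and look nearly harmless in the other, and I have no reason to think a middle dose covers both.

That makes eighty conditions. Every inhibitor gets basal wells and wells with 50 ng/mL VEGF plus 20 ng/mL FGF2, side by side, on days 2–12, refreshed every three days. If space is short, I will split the library into batches and keep the pairs together.

Each medium needs its own vehicle baseline and cutoff, and a hit in either counts. I will score morphology alongside area. Before calling anything medium-specific, I will test the compound-by-medium interaction over independent differentiations.

Published support is narrow, so first I will verify that our line makes networks both ways and sprouts more by day 6 with supplements.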